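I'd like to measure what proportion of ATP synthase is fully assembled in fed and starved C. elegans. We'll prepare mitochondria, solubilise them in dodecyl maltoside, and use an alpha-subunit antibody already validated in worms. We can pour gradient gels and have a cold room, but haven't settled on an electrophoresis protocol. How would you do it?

Antibody specificity is normally the first worry in worms, but yours is validated. The harder requirement is sorting intact complexes from pieces without creating more pieces, since anything disrupted in handling looks naturally absent. Yeast researchers can miss RNA–DNA hybrids at freshly induced genes, probably because these unstable structures perish during DNA extraction and digestion.

For you, the risk lies in the customary blue-native gel. Its Coomassie can dislodge F1 from Fo, and if the worm enzyme is susceptible, you would undercount assembled complexes and might misjudge starvation's effect.

Start with high-resolution clear-native PAGE. Load 5–10 µg without Coomassie on a 3–12% gel, add 0.05% deoxycholate and 0.02% dodecyl maltoside to the cathode buffer, and run at 4°C. Express holoenzyme relative to total alpha signal. To test susceptibility, run one extract by blue-native as well, looking for F1 that appears only there.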